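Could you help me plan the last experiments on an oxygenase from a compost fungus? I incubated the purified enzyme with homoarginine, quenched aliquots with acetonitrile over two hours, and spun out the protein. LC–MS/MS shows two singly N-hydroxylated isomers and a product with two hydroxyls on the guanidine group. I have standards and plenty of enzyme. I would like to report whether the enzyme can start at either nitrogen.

First, make fresh protein-free supernatants, measure them immediately, and measure them again after several hours, a day and a week at room temperature. Include an internal standard, and distinguish the isomers by fragments verified with your standards. Any isomer that grows as the dihydroxy product fades has a nonenzymatic source.

This matters because dihydroxyarginine can revert to monohydroxyarginine unaided. If your product loses the hydroxyl installed first, it leaves an isomer your enzyme may never make. An enzyme-free blank cannot reveal this, since it contains no dihydroxy product. The evidence is limited and concerns arginine, so let your own samples decide.

Next, fit the calibrated dihydroxy concentration to D(t) = D₀exp(−kt), and calculate f, the isomer gained divided by D lost. Breakdown supplies roughly f·k·∫D dt over incubation and handling. A clear excess in fresh samples suggests another source, although decay may differ before quenching.

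Finally, offer each isomer as substrate, and check whether either lags behind the dihydroxy product early on. Report two starting sites only if both have independent support.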